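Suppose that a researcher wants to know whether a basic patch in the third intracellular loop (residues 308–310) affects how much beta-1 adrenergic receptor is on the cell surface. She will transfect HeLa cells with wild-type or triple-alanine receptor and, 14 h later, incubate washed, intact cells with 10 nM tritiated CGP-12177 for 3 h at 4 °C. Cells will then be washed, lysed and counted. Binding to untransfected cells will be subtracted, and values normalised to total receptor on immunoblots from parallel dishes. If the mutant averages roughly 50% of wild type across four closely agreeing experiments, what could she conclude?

Let's start with what this assay relies on. It was worked out for ordinary beta receptors on intact cells, and it needs a ligand that stays outside, receptors that stay put, and enough affinity to fill nearly every site. CGP-12177 is hydrophilic and 4 °C largely stops trafficking, so we have the first two in HeLa cells. Affinity is the property we might have changed by making a mutant.

Could weaker binding be masquerading as fewer receptors? Wild-type affinity is roughly 0.5 nM, so at 10 nM we occupy about 95% of sites. To halve the signal, we would need the dissociation constant to reach about 11 nM, a roughly twentyfold loss. A threefold loss would still leave about 87% occupied. Faster dissociation during washing could add to that, but brief, cold washes leave little time for it. Our three substitutions sit in a long, flexible cytoplasmic loop, far from the transmembrane binding pocket. They might alter G-protein coupling, but this ligand behaves essentially as an antagonist at its high-affinity site, so it is little affected by coupling. An affinity loss of the required size is unlikely.

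We might also wonder whether the mutant is simply made less well. Transient transfection varies, but we have divided by total receptor and subtracted endogenous and nonspecific binding. With blots in their linear range, a consistent twofold difference is hard to blame on expression.

So she can conclude that replacing residues 308–310 roughly halves the amount of ligand-binding receptor at the surface, relative to total receptor, in HeLa cells at 14 h. The patch contributes to normal surface expression. We can't yet say whether the mutant is delivered more slowly or removed more quickly, which would take a trafficking experiment.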